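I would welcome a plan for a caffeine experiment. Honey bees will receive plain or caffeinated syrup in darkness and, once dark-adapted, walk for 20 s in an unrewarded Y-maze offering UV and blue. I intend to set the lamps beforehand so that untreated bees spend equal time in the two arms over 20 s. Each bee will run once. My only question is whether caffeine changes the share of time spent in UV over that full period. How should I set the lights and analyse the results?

Your proposed calibration is the right one. Matching UV to blue on time causes trouble when the experiment goes on to score something else. Only about one walking honey bee in three enters the UV arm first, and when both colours are new, UV takes the lead around halfway. Someone scoring first entries, or just the opening seconds, would inherit a bias towards blue. You are asking only about total time across the very 20 s you will calibrate, and that total already includes both phases.

Here is how to proceed.

1. Mark the arm boundaries, and fix the dark-adaptation period and the event that starts the clock. Keep these the same throughout.
2. Run untreated bees for 20 s each, swapping the colours between sides equally often. For each bee, calculate UV time divided by the sum of UV time and blue time.
3. Adjust the intensity ratio until the mean share is close to 0.5, using new bees at each setting. Confirm it in a fresh batch and lock the settings.
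4. Randomly assign experimental bees from each colony to caffeine or plain syrup. Keep the volume, waiting time, handling and light exposure identical.
5. Interleave the groups through the day, balance the lamp sides within each, and clean the maze between bees. Have the recordings scored by someone who does not know the treatments.
6. Calculate one UV share per bee from the entire trial. Bees that enter neither arm have no share, so report their number for each group.
7. Estimate the difference between the caffeine and plain-syrup groups with a confidence interval, allowing for colony if you use several.

Go ahead with the time-matched lamps, and report that difference as the effect of caffeine on the share of time spent in UV over 20 s.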